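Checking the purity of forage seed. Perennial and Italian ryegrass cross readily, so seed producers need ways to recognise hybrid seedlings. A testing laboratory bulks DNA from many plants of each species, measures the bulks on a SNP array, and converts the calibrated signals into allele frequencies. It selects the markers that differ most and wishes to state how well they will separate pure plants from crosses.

Genotype some plants both individually and in bulk, and compare the Fst each version gives against one common reference. Do so genome-wide and for the chosen markers, ideally with plants excluded from calibration. This reveals divergence created by the measurement itself, which neither a tight correlation nor additional bulks will expose. Noise contributes, as probably do scarce alleles that go unseen, and both flatter predicted accuracy.

Offset that excess before simulating seedlings. Move apparently fixed frequencies inward by an amount typical of the missed alleles, with 0.025 as a first choice. For each bulked species, resample every frequency f from Beta(kf, k(1 − f)), taking the earliest draw that narrows the distance to the other species. Begin with k = 200, lowering it until panel Fst has lost at least the measured excess. Repeat with cultivars uninvolved in marker choice to handle selection bias.

The resulting frequencies serve only as conservative simulation inputs. Support for the adjustment is limited to simulated hybrids, so known crosses make a useful check.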